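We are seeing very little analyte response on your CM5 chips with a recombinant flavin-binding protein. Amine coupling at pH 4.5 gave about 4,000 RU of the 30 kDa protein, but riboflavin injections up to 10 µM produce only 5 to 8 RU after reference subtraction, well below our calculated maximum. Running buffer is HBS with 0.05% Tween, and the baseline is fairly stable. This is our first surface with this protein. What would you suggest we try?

My best bet is that much of the protein lost activity during coupling, through the low pH or modification of lysines near the site. Your theoretical maximum is about 50 RU, so a plateau at 5 to 8 RU would mean only 10 to 16% is available to bind.

Before using another chip, check the stock's absorbance spectrum and titrate it into riboflavin, whose fluorescence is usually quenched on binding.

- If it binds well in solution, change the immobilization. Try pH 5.0 to 5.5 if it still preconcentrates, with 10 µM riboflavin to protect the site, then wash thoroughly. Better still, capture lightly biotinylated or Avi-tagged protein on streptavidin at neutral pH, aiming for 3,000 to 4,000 RU.
- If it is yellow or has peaks near 370 and 450 nm, it carries flavin from expression. Strip this by dialysis against 2 M KBr, or by unfolding and refolding, and recheck binding.
- If binding is weak and your SPR response is still rising at 10 µM, extend the series to about 100 µM and try FMN and FAD, which it may prefer.

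Make riboflavin fresh in running buffer, protect it from light and subtract blank injections, since small mismatches matter at this signal level. If captured protein also responds poorly, the fluorescence titration or ITC can give you the affinity.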